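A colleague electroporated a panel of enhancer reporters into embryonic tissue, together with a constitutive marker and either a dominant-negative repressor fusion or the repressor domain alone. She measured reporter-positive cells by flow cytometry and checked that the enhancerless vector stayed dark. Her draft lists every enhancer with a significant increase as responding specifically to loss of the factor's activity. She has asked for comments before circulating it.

The list is premature. Such fusions can boost unrelated enhancers severalfold, and a dark enhancerless vector cannot exclude that. She should rerun the panel under both effectors with a detectably active enhancer from an unrelated cell type, where the factor specifically controls neither the enhancer nor the cell type. For every reporter, she should divide mean percent positive with the fusion by that with the repressor alone. Only candidates that rise significantly and clearly exceed the reference's fold change in two independent experiments belong on the list. Increases resembling the reference's are indistinguishable from background.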